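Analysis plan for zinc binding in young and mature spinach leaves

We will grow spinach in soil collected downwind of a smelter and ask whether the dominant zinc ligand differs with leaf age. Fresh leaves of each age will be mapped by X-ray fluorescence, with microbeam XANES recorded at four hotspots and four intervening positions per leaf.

The customary analysis pools similar point spectra into a whole-leaf estimate, but similarity does not show that they represent most of the zinc. In zinc-rich spinach, hotspots can favor histidine while ground tissue favors malate, even when the points differ little.

We will therefore report points as local results, alongside their relative zinc intensities. For each age, we will also measure a broad intact area and then the same tissue ground, keeping beamline, foil calibration and standards constant. The age comparison will rest on these bulk spectra, with intact tissue taking precedence should grinding alter them.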